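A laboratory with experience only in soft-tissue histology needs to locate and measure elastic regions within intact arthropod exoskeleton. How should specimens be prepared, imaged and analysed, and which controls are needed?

Start with autofluorescence on unstained, hydrated whole mounts to find candidate resilin-rich regions, then confirm them chemically and mechanically. Skip routine paraffin processing, as hard cuticle tends to shatter.

- Prepare five to ten fresh or frozen adults of matched age. Rinse in PBS, remove muscle where accessible, and mount in glycerol with spacers. Avoid glutaraldehyde, which fluoresces, and KOH, which removes protein.
- Photograph under widefield UV with a DAPI filter, then scan sequentially by confocal at 405, 488, 561 and 640 nm, collecting roughly 420 to 480, 500 to 550, 570 to 630 and above 650 nm. Start at 20x with 1 to 2 µm steps. Red suggests sclerotisation. Blue may be resilin or chitinous cuticle, so counting blue voxels can overestimate resilin.
- In thick structures such as froghopper and planthopper springs, separate the two by staining overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Image resilin at 488 nm (collecting 520 to 580) and cuticle at 405 nm (410 to 465). The dye is not specific, so validate it in your species against the UV photographs and an unstained control.
- Measure unsaturated raw stacks in Fiji using one threshold rule, blind to group. Report dimensions relative to body size, with animals as replicates.
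- Include a known positive, such as a dragonfly wing vein joint or locust wing hinge, with adjacent hard cuticle and isolated muscle for comparison. Under UV, resilin in buffer should dim reversibly at pH 2 and brighten at pH 12.

Dark or thick cuticle hides deeper signal, so bisect it or cut 20 µm cryosections. Those also suit anti-dityrosine staining, with a control omitting the primary antibody. Finally, deflect and release each region in a fresh specimen to check recoil, keeping it wet because dry resilin is stiff.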